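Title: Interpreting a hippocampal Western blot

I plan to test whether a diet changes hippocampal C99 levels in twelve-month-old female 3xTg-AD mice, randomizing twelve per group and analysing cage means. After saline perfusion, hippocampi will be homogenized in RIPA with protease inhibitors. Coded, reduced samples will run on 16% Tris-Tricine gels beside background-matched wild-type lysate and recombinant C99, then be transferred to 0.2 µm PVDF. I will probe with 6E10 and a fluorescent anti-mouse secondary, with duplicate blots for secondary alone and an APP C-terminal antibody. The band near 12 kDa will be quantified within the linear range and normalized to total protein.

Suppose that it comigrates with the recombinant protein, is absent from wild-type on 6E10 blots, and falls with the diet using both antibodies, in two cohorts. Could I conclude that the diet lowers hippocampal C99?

The main question is what else could occupy a band near 12 kDa. In these mice, 6E10 recognizes both C99 and human Aβ, and an SDS-resistant Aβ trimer could run at about that position. Comigration and absence from wild-type would not separate them. Your C-terminal antibody does, because Aβ lacks the cytoplasmic tail, so a loss of oligomers alone would not lower both signals. Conversely, that antibody sees C83 and C89, but 6E10 should not detect those shorter fragments, and Tricine gels help resolve them. Agreement between the antibodies therefore points to C99.

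An anti-mouse secondary could also detect endogenous immunoglobulin. However, perfusion removes most of it, reduced chains run near 25 and 50 kDa, and your secondary-only blot tests for remaining interference.

I also considered whether C99 could be lost before detection. Plaque Aβ extracts poorly in RIPA, but C99 is mainly a membrane protein that these detergents should solubilize well. A diet-driven shift into insoluble material is conceivable, although nothing here suggests one large enough to mimic a fall. Cleavage after homogenization should be limited by the inhibitors and by detergent disruption of gamma-secretase. Small fragments can pass through transfer membranes, but 0.2 µm PVDF is appropriate, and residual losses should affect both groups similarly. Working within the linear range and normalizing to total protein avoids saturation and reliance on a diet-sensitive housekeeping protein.

Lastly, the diet might reduce transgene expression, reduce beta-secretase cleavage or speed fragment clearance. These are alternative explanations for why C99 falls, and each is compatible with your claim, which concerns its level and does not specify a mechanism.

If both cohorts give the results you describe, I would be fairly confident in concluding that the diet lowers hippocampal C99, as measured in RIPA extracts of twelve-month-old female 3xTg-AD mice. The risk that another species accounts for the change is low given the two epitopes and your controls, so I would go ahead as planned.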